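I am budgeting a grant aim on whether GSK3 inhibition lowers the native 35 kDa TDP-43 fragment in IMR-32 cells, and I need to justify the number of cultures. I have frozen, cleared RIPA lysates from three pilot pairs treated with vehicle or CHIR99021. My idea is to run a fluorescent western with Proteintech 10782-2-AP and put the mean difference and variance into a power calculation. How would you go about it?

Run the pilot with Abcam ab57105. The Proteintech antibody may show full-length protein but miss the native fragment, regardless of immunogen overlap. Your calculation would then describe background noise, even if the fragment had more than halved. Because labs have had mixed outcomes, check both antibodies on vehicle lysate and require enough signal to measure such a drop. Calculate background-subtracted fragment/loading control from unsaturated bands, then use the standard deviation of the paired log ratios in your power calculation. Three pairs give only a rough estimate, so provisionally budget four to six for an effect that large.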